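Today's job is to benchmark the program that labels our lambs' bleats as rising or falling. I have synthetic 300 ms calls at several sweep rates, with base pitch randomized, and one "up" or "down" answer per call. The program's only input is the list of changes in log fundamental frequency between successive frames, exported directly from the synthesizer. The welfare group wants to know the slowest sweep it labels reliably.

I should keep the single-call up/down test and fit accuracy against log rate as usual. That design misleads when a listener can hear overall pitch height. High sounds then attract "up" despite randomization, steep falls get mislabeled, and odd-one-out trials sharing one frequency range are preferable.

This program receives only differences in log frequency, so the base cancels exactly. A high call and a low call at the same rate and direction give identical input, leaving no height to respond to. I'll fit the answers I have and report the threshold with its criterion.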